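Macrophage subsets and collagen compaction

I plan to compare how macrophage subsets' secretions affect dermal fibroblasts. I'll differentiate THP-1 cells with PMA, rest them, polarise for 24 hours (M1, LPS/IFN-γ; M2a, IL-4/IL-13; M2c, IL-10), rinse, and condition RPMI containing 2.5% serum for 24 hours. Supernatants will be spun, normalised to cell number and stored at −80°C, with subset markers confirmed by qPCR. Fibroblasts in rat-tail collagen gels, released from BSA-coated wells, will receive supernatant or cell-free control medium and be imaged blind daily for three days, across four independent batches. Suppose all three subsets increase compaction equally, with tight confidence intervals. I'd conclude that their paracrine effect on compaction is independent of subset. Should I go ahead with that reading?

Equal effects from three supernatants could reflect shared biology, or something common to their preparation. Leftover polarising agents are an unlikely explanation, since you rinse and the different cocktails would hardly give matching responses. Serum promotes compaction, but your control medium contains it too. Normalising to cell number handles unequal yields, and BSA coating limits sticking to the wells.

But what else does that rinse remove? Along with the agents, it takes everything the cells secreted during their first day of polarisation. That would be harmless if each subset kept releasing the same mixture afterwards. Yet macrophages respond to LPS with an early pulse of cytokines such as TNF-α and IL-1β, which is likely to have faded by the time you begin collecting in stimulus-free medium. Fibroblasts respond to both, so you may be discarding the very signals that would set M1 apart from M2a and M2c.

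Factors that all three continue to release could then raise compaction equally above the control, giving just the result you describe. Your qPCR would show that polarisation occurred without showing what was in the supernatant, and narrow confidence intervals say nothing about secretions that were never sampled.

I wouldn't yet conclude that the effect is independent of subset. Keep the 0–24 hour medium from each batch and test it alongside the 24–48 hour medium, holding serum at 2.5%. Pair each early medium with a control containing only its polarising agents, incubated for 24 hours without cells, so that their direct effects aren't mistaken for secreted activity. If the subsets still match in both windows once those effects are allowed for, your reading is reasonable for this THP-1 model.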